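Why might a broken receptor seem to bind its ligand? When receptors are held on streptavidin-agarose, the growth factor FGF1 can adhere to the beads themselves, for reasons unknown. Boiling releases it along with any properly bound ligand.

Enzymes being fixed to lignin also find an unintended foothold. They can bind even when the carrier's attachment groups have been chemically quenched, probably through greasy patches that also inactivate them. In neither case does removing the designed site stop binding.

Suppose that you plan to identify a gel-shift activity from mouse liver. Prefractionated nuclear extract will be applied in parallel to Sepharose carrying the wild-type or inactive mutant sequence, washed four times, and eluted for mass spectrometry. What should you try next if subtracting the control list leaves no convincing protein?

Subtraction trusts a disabled support to ignore the target, although abundant weak contacts let surfaces hold targets and bystanders alike. Mutant Sepharose is your quenched lignin, and the factor may cling there like FGF1. It would then be subtracted, leaving a mass of background. Changing the carrier would still leave DNA to stick to, so cross the beads to preclear both samples and deplete the control. This is untested in liver, so step 2 matters.

1. Incubate equal halves with matched mutant or wild-type beads for an hour, cold.
2. Check by gel shift that only wild-type beads deplete the activity.
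3. Incubate the mutant-bead supernatant with fresh wild-type beads, and vice versa.
4. Wash identically, elute with salt, and rank proteins in the active fraction against its control by spectral counts.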